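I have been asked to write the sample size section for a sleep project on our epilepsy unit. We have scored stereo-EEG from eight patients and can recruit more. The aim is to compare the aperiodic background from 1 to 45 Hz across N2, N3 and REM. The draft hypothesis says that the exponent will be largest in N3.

First I need to settle which quantity should change. Intracranial spectra usually bend, so I will fit peaks plus log10 P(f) = b − log10(k + f^χ). With that model, I expect nearly the same χ in all three stages. The draft borrows its prediction from broadband lines, which steepen in N3 because the bend moves lower. Borrowing REM's lead from 30–45 Hz slopes would be no better.

My primary outcome will therefore be knee frequency, k^(1/χ), predicted to be lowest in N3. Powering on χ would mean recruiting for a difference close to zero.

Assuming normality and equal variances, I can convert Cliff's δ using d = √2·Φ⁻¹((δ+1)/2), where Φ⁻¹ is the standard normal quantile function. For the N3 contrasts, a δ around 0.8 gives d near 2. REM versus N2 may be half that and is less certain. These expectations are exploratory and describe brain regions, so I will assume smaller patient-level effects and check variability in our existing recordings.

For χ, I will prespecify an equivalence margin, since a nonsignificant difference would not establish similarity.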